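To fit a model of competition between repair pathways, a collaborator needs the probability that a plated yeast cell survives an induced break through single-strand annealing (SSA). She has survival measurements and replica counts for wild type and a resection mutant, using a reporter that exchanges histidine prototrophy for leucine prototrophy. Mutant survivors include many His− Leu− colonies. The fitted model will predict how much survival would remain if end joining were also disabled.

The mutant's His− Leu− colonies have no junction sequences, yet their assignment drives the prediction. Such colonies can carry completed SSA products despite failing on the replica.

Let v be survival, p the His− Leu+ share of survivors, and d the double-negative share, corrected for uninduced background. If a fraction f of double negatives contains the SSA product, survival through SSA is v(p + fd). Their end-joining contribution is therefore at most vd(1 − f).

Assuming the pathways act independently, phenotype scoring predicts that disabling end joining removes vd from this class. As f approaches one, that loss shrinks to zero.

Before fitting, sequence at least 10–20 double negatives per strain from nonselective plates, alongside parental and Leu+ controls. Estimate f from intact LEU2 junctions lacking the intervening DNA. Credit end joining only on sequence evidence, keeping amplification failures unresolved. Carry the binomial limits of f through the prediction, since existing evidence is too narrow to supply a default value. Any rate parameters need qPCR time courses of cutting and product formation.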